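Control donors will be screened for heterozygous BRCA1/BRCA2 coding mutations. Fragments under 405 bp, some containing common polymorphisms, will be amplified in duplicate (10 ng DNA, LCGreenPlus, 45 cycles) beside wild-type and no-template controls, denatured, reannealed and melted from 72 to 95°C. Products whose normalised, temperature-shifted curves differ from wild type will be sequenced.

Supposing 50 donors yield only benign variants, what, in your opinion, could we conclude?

You could conclude that these 50 donors are very unlikely to carry a pathogenic heterozygous substitution or small insertion or deletion in the regions scanned, and that they are suitable mutation-negative controls for those regions.

The method is well matched to that question. When DNA amplified from a heterozygote is denatured and reannealed, roughly half the duplexes pair a strand from one allele with a strand from the other. These mismatched heteroduplexes melt early and change the shape of the curve, which is the feature that survives normalisation and temperature shifting. A saturating dye such as LCGreenPlus detects this with high, though not perfect, sensitivity in fragments up to about 400 bp. Ten nanograms supplies roughly 1,500 copies of each allele, so both will be well represented, and duplicates help distinguish real differences from well-to-well noise.

Since some fragments contain common polymorphisms, could one cancel the effect of a nearby mutation and make the curve look normal? Two substitutions can have opposing effects on the melting temperature of a perfectly paired duplex. Detection here, however, rests on mismatches, and a second heterozygous site adds another destabilising mismatch, whether it lies on the same chromosome or the other one. A homozygous polymorphism leaves the mutation's mismatch in place. Either way, the curve should still differ from wild type. A mutation could be overlooked if abnormal curves were dismissed as familiar polymorphisms by appearance, but you will sequence every product that differs, which would reveal both variants.

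Finding only benign variants is also the expected outcome. Pathogenic BRCA1 or BRCA2 variants occur in roughly one in a few hundred unselected people, so most groups of 50 will contain no carrier. The screen can go ahead as designed.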